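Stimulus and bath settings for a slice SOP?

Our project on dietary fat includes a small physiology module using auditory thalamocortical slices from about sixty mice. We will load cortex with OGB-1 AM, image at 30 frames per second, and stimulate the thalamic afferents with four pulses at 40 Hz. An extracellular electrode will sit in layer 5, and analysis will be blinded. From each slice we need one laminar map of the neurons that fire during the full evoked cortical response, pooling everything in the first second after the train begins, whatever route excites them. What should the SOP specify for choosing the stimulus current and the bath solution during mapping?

We are counting cells recruited over a whole second, so much of the map will come from recurrent cortical activity after the 75 ms train has ended. A high-divalent bath would help isolate monosynaptic input, but would suppress much of what we want to see. Blocking inhibition would distort things the other way, inviting epileptiform recruitment. Neither serves this measurement.

We might worry that stronger currents will activate corticothalamic axons antidromically and recruit deep neurons through their collaterals. That would matter if we were identifying direct thalamic targets. Our map includes firing by any route, though, so it gives us no reason to use minimal stimulation or add receptor blockers. Direct current spread into cortex should also be small with moderate pulses delivered back along the afferent pathway.

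Would one fixed current make sixty mice more comparable? Probably not, since the number of surviving fibres and the electrode contact vary between slices. The same current could ignite the network in one and barely reach threshold in another. The layer 5 electrode already gives us a way to recognise the sustained network response and set the current where it appears reliably.

Imaging at 30 frames per second cannot separate responses to pulses 25 ms apart, but we are pooling them anyway. OGB-1 may miss some isolated spikes, an ordinary detection limit that does not justify altering excitability.

We should specify standard carbogenated recording ACSF, with 3 mM potassium, 2 mM calcium and 1 mM magnesium, at 32°C without blockers. In each slice, raise the current until five consecutive trains, 30 seconds apart, evoke the sustained layer 5 network response, then map at that current. We can be confident this conventional setup suits the intended map.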